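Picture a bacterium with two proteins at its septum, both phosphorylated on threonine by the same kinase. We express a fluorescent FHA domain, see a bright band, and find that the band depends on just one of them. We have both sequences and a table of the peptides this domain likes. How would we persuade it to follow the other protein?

Exchanging motifs, including the residue at +3, may leave the sensor where it was, because in cells it meets whole proteins. It may grip a second surface. So model it against both complete phosphoproteins, find contacts peculiar to the real target, and mutate the target side, the sensor side, and both. Dimming supports a contact only if phosphorylation and sensor levels hold steady without aggregation. Alternatively, one protein may supply most of the accessible phosphothreonine. Suspect that when domains with different preferences all follow it. Evidence for either explanation is limited, so test both.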